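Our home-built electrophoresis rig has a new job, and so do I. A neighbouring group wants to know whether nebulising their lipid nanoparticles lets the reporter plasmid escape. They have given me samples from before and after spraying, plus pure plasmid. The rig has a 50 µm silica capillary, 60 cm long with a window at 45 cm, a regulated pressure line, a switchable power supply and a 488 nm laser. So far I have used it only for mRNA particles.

I need to suppress electroosmotic flow and switch the supply to negative polarity. A different instrument doesn't change the underlying problem: stained particles and free plasmid have similar mobilities at pH 8, and they overlap under normal polarity with pressure, even though mRNA separates. Escaped DNA could sit unseen beneath the particle signal. With the wall coated and the field reversed, it should come out well ahead.

The starting point for a 40 cm capillary is −10 kV and 0.6 psi. Mine is 1.5 times as long, so −15 kV and 0.9 psi forward will preserve the field and flow speed. The 10-second injection at 1 psi likewise becomes 15 seconds.

I'll skip NaOH and flush with dynamic neutral coating, extending the usual minute to 90 seconds. Next comes 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000. Each sample gets a tenth of its volume of 1:100 dye before injection, and I'll collect emission at 520 nm. By scaling, I expect free DNA near 3–4.5 minutes and particles near 6–11. If the gap is poor, I'll vary voltage relative to pressure.

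This approach rests on few formulations and one plasmid of roughly 3 kb, so I must establish it here. Graded plasmid spikes should enlarge the first peak proportionally, and with a dilution series they will let me assess recovery, linearity and the detection limit. I'll also incubate unstained aliquots in 10–50% propanol for ten minutes at room temperature, then stain them. Signal should transfer to that same peak, and I'll use a level where release stops increasing.

Packaged DNA is dimmer, so area percentages would exaggerate leakage. I'll read intact and disrupted aliquots against standards in their respective matrices, correct for dilution, and compare 100 × free / total concentration before and after spraying. My answer will mention that external DNA–lipid complexes may count as free.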